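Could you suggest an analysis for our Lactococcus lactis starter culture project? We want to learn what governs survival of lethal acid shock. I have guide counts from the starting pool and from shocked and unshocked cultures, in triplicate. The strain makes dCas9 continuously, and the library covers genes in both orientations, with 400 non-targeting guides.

Your strongest ribosomal knockdowns will probably disappear before the shock, so a standard ranking will overlook translation. Recover those genes through their template-strand guides, which lower expression just enough to matter for such dosage-sensitive targets.

Keep these guides separate and label them partial knockdowns. Calculate log2(shocked/unshocked) from frequencies, group by function, and test the ribosomal group against non-targeting guides with Mann-Whitney.

I predict enrichment, because slowing translation tends to protect cells. That evidence comes from antibiotics in one species, so check acid survival by counting colonies from mild inducible knockdowns.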